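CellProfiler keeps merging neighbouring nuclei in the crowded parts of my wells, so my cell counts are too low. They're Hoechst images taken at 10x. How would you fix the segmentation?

Most likely the declumping is smoothing over neighbouring nuclei, which are only about 10 to 20 pixels wide at 10x. Measure a few, then turn on the advanced settings in IdentifyPrimaryObjects and set the diameter range to match, perhaps 8 to 30 pixels.

Choose Intensity both for distinguishing clumped objects and for drawing dividing lines. Untick the automatic smoothing and maxima distance options, and start with a smoothing filter of 3 or 4 and a minimum distance of about 5 pixels. Also untick the lower-resolution speed-up. Reduce those values if pairs still merge, and raise them if single nuclei split. Shape works better when nuclei are evenly bright or saturated but have a visible waist between them.

If whole patches come out as one blob, including the gaps, the threshold is too low. Try adaptive Otsu with a window around 50 pixels and a correction factor of 1.1 to 1.3. While tuning, switch off discarding by size, because oversized clumps otherwise vanish from your count.

Test on crowded and sparse fields with OverlayOutlines, aiming for within about 5% of a hand count, then keep the settings fixed across conditions. If an hour's tuning doesn't get you there, use StarDist or Cellpose, both available as plugins. Nuclei you can't separate by eye need 20x imaging or sparser plating.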